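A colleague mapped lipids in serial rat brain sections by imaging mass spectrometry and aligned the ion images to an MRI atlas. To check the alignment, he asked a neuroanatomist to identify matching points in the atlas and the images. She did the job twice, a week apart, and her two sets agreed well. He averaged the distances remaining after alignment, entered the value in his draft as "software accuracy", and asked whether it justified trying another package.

A distance measured from a hand-placed point contains the error of the person who placed it. That error can be several times the registration error, so his average may chiefly describe the neuroanatomist. Her agreement with herself does not settle this, since she could have picked the same wrong section both weeks. Before changing packages, he should test her and the software on images whose correct alignment is known.

He should start with about 20 landmarks that she has spread through the atlas. Next he should reslice the atlas at his typical oblique angle and section spacing, dropping incomplete end slices. Each slice gets a random rotation and shift, initially up to 2.5° and 10 pixels and adjusted to resemble his images, plus a nonrigid warp from his real registrations and altered contrast. The saved transforms define the true image-to-atlas mapping, G.

Running his unchanged pipeline, including its angle and plane search, gives the estimate T. She then marks the unregistered synthetic images and several real brains, selecting sections herself and seeing neither transforms nor results.

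For each landmark a, let s be its true position on the nearest synthetic section and h her mark. After checking that G(s) lies within half a section spacing of a, he should compute three 3D distances, scaled by voxel size: |G(h) − a| for her, |T(s) − G(s)| for the software, and |T(h) − a| for both together.

The draft should show all three distributions beside each real brain's distances, relabelled as combined error. If the real distances resemble her error, this check probably cannot recognise a better package. If they are much larger, he should examine overlays for misalignment or ambiguous anatomy. Subtracting her error would be unreliable, because the difference is noisy and the conditions differ. The synthetic software error is also optimistic, as those images have the atlas's own anatomy, no tears and warps the software can represent.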